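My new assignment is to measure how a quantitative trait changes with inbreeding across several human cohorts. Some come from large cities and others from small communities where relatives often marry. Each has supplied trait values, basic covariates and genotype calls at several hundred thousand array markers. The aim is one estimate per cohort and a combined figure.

Above all, I must measure inbreeding as F_ROH, the share of each genome in homozygous runs longer than 1.5 Mb. Within such runs even untyped rare alleles are homozygous, and rare recessives appear to drive the depression.

F_UNI would spare me the tuning, but it also responds to common alleles that happen to match. That dilutes its slope by a factor of about var(F_ROH)/var(F_UNI). The city cohorts would be diluted most, creating an apparent difference between populations, and pooling more people would not cure the bias.

For each ancestry and array separately, I'll remove SNPs under 5% minor allele frequency and any SNP or participant over 3% missing. With no imputation or pruning, I'll run PLINK's `--homozyg` on the autosomes, requiring 1,500 kb, 50 SNPs, at most 50 kb per SNP and no gap above 1,000 kb. Each 50-SNP window may hold one heterozygote and five missing calls. Summed kilobases over 3,000,000 becomes my predictor, alongside age, sex and ten principal components. Then I'll pool the slopes.

Published comparisons disagree, so I should test whether each cohort's F_UNI slope shrinks as its variance ratio predicts.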